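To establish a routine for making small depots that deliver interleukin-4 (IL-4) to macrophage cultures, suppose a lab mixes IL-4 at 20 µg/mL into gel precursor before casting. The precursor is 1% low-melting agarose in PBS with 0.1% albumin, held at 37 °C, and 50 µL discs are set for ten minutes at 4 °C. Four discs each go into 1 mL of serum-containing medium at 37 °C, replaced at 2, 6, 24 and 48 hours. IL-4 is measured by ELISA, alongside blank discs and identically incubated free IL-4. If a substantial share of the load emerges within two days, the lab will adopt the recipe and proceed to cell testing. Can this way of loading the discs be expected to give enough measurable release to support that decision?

The ELISA will register IL-4 that has left the gel and is still recognized by its antibodies. Each 50 µL disc holds 1 µg, so even 1% release into 1 mL gives 10 ng/mL, far above ordinary detection limits. Signal from serum or gel components would show up with the blank discs. Liquid carried on the disc surface could mimic release, but a few microlitres cannot account for a substantial share of the load.

Could the protein stay trapped? IL-4 is about 15 kDa and a few nanometres across, whereas the pores of 1% agarose are on the order of a hundred nanometres. It is basic and might bind residual anionic groups, but agarose is nearly neutral, and physiological salt screens such weak attractions. With a diffusion coefficient near 10⁻⁶ cm²/s and a disc one or two millimetres thick, escape should take hours. Each medium change supplies twenty times a disc's volume, so equilibrium will not stall it.

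IL-4 might also emerge but go undetected through damage or adsorption. However, casting involves only 37 °C and brief cooling, with no solvent or reactive crosslinker, and albumin and serum limit losses to plastic. Decay during incubation will be visible in the free IL-4 control.

Most of the load should therefore appear in the 2 and 6 hour samples, with a declining tail afterwards. That would be a drawback for delivery sustained over days, but the stated criterion is substantial release within two days. Antibody recognition does not prove biological activity, but the planned cell testing addresses that next.

This loading method can be expected to give ample measurable release, and the lab should proceed as planned, diluting the early samples enough to bring an expected several hundred ng/mL onto the standard curve.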